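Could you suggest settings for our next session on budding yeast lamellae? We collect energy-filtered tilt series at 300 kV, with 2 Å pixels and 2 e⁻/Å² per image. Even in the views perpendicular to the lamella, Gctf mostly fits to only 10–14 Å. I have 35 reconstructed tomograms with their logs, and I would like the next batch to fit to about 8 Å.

Most people would first lengthen the exposure. On lamellae, however, between roughly 1 and 9 e⁻/Å², that buys a higher confidence score with little change in the untilted fit limit. The limit follows local thickness, possibly because defocus varies through the slab and smears the outer rings.

Measure the thickness in your 35 tomograms and plot each perpendicular view's fitted resolution against it. See where the trend approaches 8 Å, and mill to that thickness, keeping your present exposure. Since this relationship is a correlation, confirm that the new lamellae are both thinner and fitted further.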